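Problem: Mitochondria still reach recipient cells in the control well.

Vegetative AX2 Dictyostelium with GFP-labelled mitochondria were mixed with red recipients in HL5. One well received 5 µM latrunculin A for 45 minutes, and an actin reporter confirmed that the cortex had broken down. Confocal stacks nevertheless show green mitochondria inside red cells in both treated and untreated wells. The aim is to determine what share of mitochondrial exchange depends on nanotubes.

Likely cause: The control may still be connected. Dictyostelium forms nanotubes in latrunculin A even though F-actin is disrupted, possibly by relying on microtubules. Changing to 10 µM latrunculin B will not help, as it makes tubes some 25 times more common, and these can contain mitochondria.

Fix: Make 50 µM cytochalasin D your control. Run it beside vehicle, 10 µM latrunculin B, and a well with both drugs, all at equal DMSO. After 20–60 minutes at 22 °C, collect live z-stacks without washing. Count raised connections by brightfield or membrane stain, because the actin reporter will be patchy. Aim for about 1,000 cells per treatment across three independent runs. Accept the control when latrunculin alone yields many tubes and both cytochalasin wells yield virtually none. Then calculate transfer in vehicle minus transfer in cytochalasin.

Caution: This gives cytochalasin-sensitive exchange, which can include engulfment and effects on motility. Support for the control is narrow, and a fall in transfer has not been established. Confirm the route with movies of mitochondria passing between cells.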